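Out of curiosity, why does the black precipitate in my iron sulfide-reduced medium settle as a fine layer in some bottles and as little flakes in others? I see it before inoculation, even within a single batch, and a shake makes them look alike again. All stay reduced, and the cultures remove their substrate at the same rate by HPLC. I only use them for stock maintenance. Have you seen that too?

That's a common and harmless feature of iron sulfide media. Freshly formed iron sulfide consists of extremely small particles that stick together easily. If they settle separately or in tiny clusters, you get a smooth layer, and if they gather into loose clumps first, you get flakes. The clumps are only weakly held together, which is why a shake makes the bottles look alike again.

It takes very little to tip a bottle one way or the other. The likeliest difference within a batch is how quickly the iron and sulfide mixed when they met, because that sets the initial particle size. Small differences in pH, cooling rate, or how much a bottle was jostled while settling can also change the clumping.

Since it appears before inoculation, the bottles stay reduced and substrate removal is the same, there's nothing to fix for stock maintenance. If you add the iron sulfide as a suspension, shaking the stock just before each withdrawal will keep the dose even. The change worth noticing would be the black fading to grey or rusty orange, or resazurin turning pink if you use it, as that suggests oxygen has got in. Otherwise, use both kinds of bottle interchangeably.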